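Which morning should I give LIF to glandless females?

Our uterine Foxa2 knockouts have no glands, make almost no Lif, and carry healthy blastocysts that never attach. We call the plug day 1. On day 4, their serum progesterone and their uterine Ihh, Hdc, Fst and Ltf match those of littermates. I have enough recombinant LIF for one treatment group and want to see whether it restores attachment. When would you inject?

Inject on the morning of day 4, when the natural LIF pulse would occur. Give other knockouts vehicle at the same time, and include pregnant littermates as a positive control. On day 5, inject blue dye intravenously, count the bands, and confirm attachment by COX2 staining around the embryos. Flush any horns without bands to check that blastocysts were present.

Timing becomes a concern when a gland defect comes with a weak response to progesterone. LIF needs a primed uterus, and priming in those animals can run late, so a day 4 dose may fail where a day 5 dose would work. The warning sign is low Ihh, Hdc and Fst with high Ltf on day 4. Normal serum progesterone would not exclude that problem.

You have measured those very transcripts, however, and they match your littermates. Your knockouts are being primed on schedule, so there is no reason to postpone the dose or extend progesterone exposure. Spend your protein on the standard day.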